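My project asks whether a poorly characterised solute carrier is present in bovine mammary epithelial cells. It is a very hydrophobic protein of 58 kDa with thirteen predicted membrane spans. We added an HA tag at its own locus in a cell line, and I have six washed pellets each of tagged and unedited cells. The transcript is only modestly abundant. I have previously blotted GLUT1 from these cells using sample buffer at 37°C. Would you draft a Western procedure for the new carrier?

Multipass proteins differ in how much warmth they tolerate in SDS, and for a very hydrophobic one, even 37°C can turn a faint band into an empty lane. Your GLUT1 conditions could therefore miss this carrier while GLUT1 and a housekeeping protein both look perfect. The most useful change is to have an aliquot that was never warmed on your very first gel.

1. Resuspend a tagged pellet and an unedited pellet, and treat both with DNase I. Do this ahead of the detergent, as the lysates will otherwise be too viscous to load without heat.
2. Bring 2× Laemmli buffer to room temperature and add a volume equal to the sample. The mixture should contain 2% SDS and 5% β-mercaptoethanol.
3. Make two aliquots of each before anything reaches a heat block. Allow about 45 minutes, with one at room temperature and its partner at 37°C. Room temperature takes priority if lanes are limited.
4. Load all four equally on one gel, probe for HA, and collect short and long exposures.
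5. Identify bands found only in tagged cells, and adopt the treatment that shows them most clearly. A band around 44–46 kDa could be intact carrier, since such proteins often migrate fast.
6. Should a band appear at about twice the monomer size, take an additional aliquot to 80–85°C. Its disappearance, with the monomer remaining, favours a dimer that survived mild handling.
7. If neither treatment reveals the carrier, proceed to immunofluorescence, alternative extraction or transfer, and verification of the edited locus and tagged transcript.

If you ever get a blank from warmed material alone, leave the question open until you have prepared another pellet at room temperature, because the loss may be irreversible. Aggregation is the suspected reason, but the evidence is slim and does not show that cooler is always better. Let your own lanes decide for this carrier.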